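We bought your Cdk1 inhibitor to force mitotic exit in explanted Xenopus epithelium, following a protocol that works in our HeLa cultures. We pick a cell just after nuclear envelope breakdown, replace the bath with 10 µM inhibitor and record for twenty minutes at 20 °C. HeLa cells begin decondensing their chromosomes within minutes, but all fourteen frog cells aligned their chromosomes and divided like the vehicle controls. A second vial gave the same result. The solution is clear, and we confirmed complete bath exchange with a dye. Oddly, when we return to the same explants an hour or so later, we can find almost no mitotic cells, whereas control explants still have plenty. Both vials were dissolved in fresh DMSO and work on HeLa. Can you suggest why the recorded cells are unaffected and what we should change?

The inhibitor is most likely reaching an effective level inside the cells too slowly, so the HeLa timing does not carry over. The later loss of mitotic cells suggests that it does inhibit frog Cdk1 and blocks mitotic entry, but your chosen cells finish dividing first. Bath exchange does not guarantee uptake, which can be slowed by the tight apical barrier, the lower temperature and partitioning into yolk. Blocking entry may also need less inhibition than forcing exit, so dose could contribute.

We suggest holding cells in mitosis so that timing stops mattering. Pretreat with a proteasome inhibitor such as MG132 if you only need decondensation, bearing in mind that it also blocks cyclin B destruction, or try nocodazole if you do not need a spindle. Confirm the arrest, then add 10, 30 or 50 µM inhibitor with matched DMSO controls, check for precipitate, and record for 90 minutes. Late exit at 10 µM indicates slow uptake, while exit only at higher doses indicates insufficient potency.

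For unarrested cells, use the best dose and expose the basal surface, mounting the explant so that medium can flow beneath it. Dose first, film many fields for 90 minutes and choose cells afterwards, looking for those that entered mitosis just before the drug took hold. Plot each cell's outcome against the time from dosing to nuclear envelope breakdown to find that window. It may be narrow or absent, since longer preincubation will mostly stop cells from entering mitosis.

If you need exit within minutes in a chosen cell, microinject the inhibitor with a fluorescent dextran, or try a different Cdk inhibitor, such as flavopiridol, accepting its lower selectivity.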